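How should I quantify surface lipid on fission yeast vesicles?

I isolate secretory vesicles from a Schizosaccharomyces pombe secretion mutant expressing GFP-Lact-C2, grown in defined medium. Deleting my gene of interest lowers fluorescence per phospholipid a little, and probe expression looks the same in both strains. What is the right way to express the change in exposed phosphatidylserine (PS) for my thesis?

Most people would divide mutant by parent, but that leaves PS-independent fluorescence in both numbers and understates the loss. In budding yeast, this background varies with medium and may approach two-thirds of the control in synthetic medium, so a small dip can conceal severe depletion. The evidence is slim, and your species needs its own measurement. Delete PS synthase in your parent (pps1, the counterpart of CHO1), keep the probe, and grow all three strains in identical ethanolamine-supplemented medium. Subtract the PS-free vesicles' fluorescence per phospholipid from both values, and only then divide.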